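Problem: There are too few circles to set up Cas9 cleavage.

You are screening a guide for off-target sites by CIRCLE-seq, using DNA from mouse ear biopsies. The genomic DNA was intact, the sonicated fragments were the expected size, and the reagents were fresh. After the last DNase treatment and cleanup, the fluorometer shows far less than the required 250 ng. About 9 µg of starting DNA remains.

Possible cause: Sonication can give poor circle recovery even when fragment length is correct. Damaged ends that resist ligation are a plausible but unproven reason. Adding more DNA leaves any such loss in place.

Remedy: Switch to enzymatic fragmentation before sampling the animals again. It can reduce the input needed per reaction to a few micrograms.

1. Exchange 3.5–4 µg into buffer without EDTA, which would inhibit digestion.
2. Establish the incubation time on expendable DNA extracted in the same way, aiming for a 300 bp average. KAPA HyperPlus is one suitable kit.
3. Digest the sample and complete the usual steps from end repair through Plasmid-Safe treatment.
4. Calculate recovery as nanograms of circles divided by nanograms of input.
5. Allow 250 ng for every reaction and control, and divide the total by recovery. Take further biopsies only if you have less DNA than this.

Limits: The improvement has little replication behind it, so rely on the recovery you measure. Preparations with ample DNA and adequate sonication yields need no change.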